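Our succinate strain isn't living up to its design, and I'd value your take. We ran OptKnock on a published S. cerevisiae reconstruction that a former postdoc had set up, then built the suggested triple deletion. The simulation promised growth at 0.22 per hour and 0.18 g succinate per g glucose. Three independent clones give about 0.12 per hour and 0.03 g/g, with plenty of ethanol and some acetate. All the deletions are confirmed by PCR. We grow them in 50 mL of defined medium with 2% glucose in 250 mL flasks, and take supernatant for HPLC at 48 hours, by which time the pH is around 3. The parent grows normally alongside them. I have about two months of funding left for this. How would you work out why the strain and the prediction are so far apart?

My best bet is that the simulation assumes a respiring cell, while yours are fermenting. At 2% glucose, yeast makes ethanol even with good aeration, which ordinary FBA misses when oxygen uptake is generous.

Spend the first week on the inherited model. Check its oxygen and glucose bounds, medium and gene rules, and see whether it reproduces the parent's growth and ethanol. Constrain it until it does, apply your actual gene deletions, and minimise and maximise succinate at optimal growth. If succinate disappears with realistic oxygen uptake, the design needs different conditions. If its minimum is near zero even with the original settings, production was never coupled to growth, since OptKnock reports the best case. Look also for surviving isoenzymes, because OptKnock usually removes reactions rather than genes.

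Meanwhile, run parent and mutant in baffled flasks at 10% fill, buffered near pH 5.5 with 100 mM MES, alongside your current setup. Sample through exponential growth and out to 96 hours, since one endpoint can mix the glucose and ethanol phases. Better growth would implicate aeration or acetic acid stress at pH 3. Measure pellet succinate too, as accumulation suggests limited export.

If the design needs respiration, try glucose-limited fed-batch. If it isn't coupled, redesign with RobustKnock, but build only if one more edit suffices. Otherwise, use the remaining weeks to document the mismatch properly.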